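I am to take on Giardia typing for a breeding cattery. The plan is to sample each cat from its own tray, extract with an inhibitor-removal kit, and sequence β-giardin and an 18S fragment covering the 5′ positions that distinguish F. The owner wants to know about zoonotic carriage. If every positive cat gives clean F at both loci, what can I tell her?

Confusing F with A at 18S would be most people's first thought, but our fragment separates them.

What bothers me is treating two matching answers as two independent ones. If both methods lean towards the same mistake, they will match whether or not they are right. Fly geneticists meet this when RNA interference and somatic CRISPR both give sickly adults although inherited null mutants are healthy, possibly because separate artifacts end in one common symptom.

My equivalent of the sickly fly is a tidy F trace, which I could get from either a pure or a mixed infection. Both assays often miss B, probably by amplifying its companion preferentially. Any error would thus be towards false reassurance.

So I could tell her that F is present and zoonotic status undetermined. To say more, I will run glutamate dehydrogenase on every positive and test the panel on known mixtures of F with A or B. A repeatable B at that locus alone will count, with no majority vote. I will write "none detected" only where assays able to reveal both have succeeded, and a failed reaction will leave the cat undetermined.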